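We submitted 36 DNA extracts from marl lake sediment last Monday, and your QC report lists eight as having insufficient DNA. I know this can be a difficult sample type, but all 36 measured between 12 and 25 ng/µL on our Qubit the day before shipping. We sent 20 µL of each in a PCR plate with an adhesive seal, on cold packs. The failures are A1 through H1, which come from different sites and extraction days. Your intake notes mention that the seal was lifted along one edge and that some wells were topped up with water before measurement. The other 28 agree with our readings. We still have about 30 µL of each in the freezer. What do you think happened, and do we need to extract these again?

Those eight most likely leaked or dried out in transit, and you shouldn't need to extract them again. A1 through H1 make up one edge column of the plate, which fits the lifted seal, and the failures follow position rather than site or extraction day. Topping up would have diluted whatever remained after a leak, and any dried DNA may not have fully redissolved. With the other 28 matching, there's no reason to doubt your Qubit readings.

Here is what I'd suggest:

- Thaw, mix and spin the eight retained extracts, then measure 1 to 2 µL of each. Readings near the originals confirm that the loss happened in the plate.
- Send 20 µL of each in labelled, low-bind screw-cap tubes, padded and on cold packs. That's about 240 to 500 ng, and it leaves you a small reserve.
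- Include your order number, the original well positions and the new readings, and ask us to hold the batch so that all 36 are processed together.

We should use the replacements rather than the original wells, because a lifted seal can let liquid pass between them. Please also ask us to confirm whether the lift reached column 2, and replace those too if it did. Only an extract that now reads low in your own tube might need repeating.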